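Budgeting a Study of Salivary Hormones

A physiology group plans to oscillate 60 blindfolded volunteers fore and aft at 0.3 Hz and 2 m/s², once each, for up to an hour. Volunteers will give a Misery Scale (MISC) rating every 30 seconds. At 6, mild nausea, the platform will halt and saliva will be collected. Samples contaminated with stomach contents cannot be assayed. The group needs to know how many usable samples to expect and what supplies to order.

The yield depends on how many volunteers vomit despite the halt. Because retching is scored 9 and vomiting 10, a stop at 6 appears to make such losses negligible. But the scale gives only the order of symptoms. A person can worsen slowly, or hold steady, and then vomit within half a minute of first feeling nausea.

1. Decide whether vomiting is acceptable. If it is not, stop at the first rating of 5 or higher, or at 4 when avoidance matters more than data. The samples will then represent symptoms before nausea. Neither cutoff has been tested or guarantees prevention.

2. If nausea is essential, calculate expected cases as participants × risk. Allow roughly 6–25% for retching or vomiting in a single session, which gives about 4–15 cases here. Base consent, cleaning supplies and sample losses on the upper figure. Around nine in ten should reach 6 under this motion, so a cautious yield is 54 − 15, or about 40 clean samples from nauseated volunteers.

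3. Have volunteers announce changes at once, since the entire escalation can fall between scheduled ratings.

4. Never prolong a run on a favourable forecast. Standard accumulation models settle towards a plateau and miss abrupt rises. Fit MISC = a·t^b to each person's ratings against time t. An exponent above 1 marks acceleration, where forecasts are poorest, although a smaller one does not show safety.

5. Summarise steadily rising responses as final MISC divided by exposure time, so that shortened runs remain useful.

6. Pilot the procedure, recording beyond the halt and counting cases per person and per session. Lower the cutoff if needed. No cases among n people still allows a risk near 3/n.

The pilot matters because these rates rest on limited evidence, mainly from susceptible young men, and may differ in other groups.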